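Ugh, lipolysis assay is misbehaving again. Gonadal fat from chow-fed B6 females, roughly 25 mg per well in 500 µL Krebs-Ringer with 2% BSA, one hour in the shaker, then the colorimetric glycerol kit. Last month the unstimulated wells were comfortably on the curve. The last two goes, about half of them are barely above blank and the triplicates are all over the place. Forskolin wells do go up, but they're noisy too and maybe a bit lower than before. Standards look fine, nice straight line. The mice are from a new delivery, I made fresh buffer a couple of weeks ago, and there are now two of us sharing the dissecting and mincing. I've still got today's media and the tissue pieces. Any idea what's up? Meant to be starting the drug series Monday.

My best bet is a difference in tissue handling now that two of you are mincing, since that would scatter both basal and forskolin triplicates. Basal release is small anyway, so a modest drop puts it at the blank. In order, I'd consider:

1. The pieces may differ in size, crushing, blotting or waiting time. Sort your results by who prepared them, and compare and reweigh today's pieces. Agree on 2 to 3 mm pieces cut with sharp scissors, keep them in warm buffer, and mix each mouse's pieces before dividing them among wells.
2. The buffer may be off, especially as the timing fits. Bicarbonate Krebs drifts alkaline in storage, and BSA solutions grow bugs. Remake it, add fatty acid-free BSA on the day (the old lot if possible), and confirm pH 7.4 at 37 °C after gassing.
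3. The new mice may have lower basal lipolysis, though that wouldn't explain noisy forskolin triplicates. Give them one to two weeks to settle, and keep feeding state and time of day consistent.

Today, re-assay the saved media in duplicate, avoiding any floating fat. Use two to three times the sample volume if the kit allows, with matching low standards in your BSA buffer. If duplicates agree but wells still differ, the scatter arose in the tissue or incubation. If the triplicates tighten up, it was weak signal or fat carryover, and you may rescue the run.

Before Monday, split fat from two mice between both of you, each testing old and fresh buffer, with and without forskolin, in triplicate. That separates hands from buffer in an afternoon. If everything is tight but low, drop to 250 µL and incubate for two hours, for up to four times the concentration, checking that release stays linear.

Start the drug series if basal wells are clearly on the curve and triplicates agree within about 20%, with one person doing all the mincing. Otherwise, postpone a few days.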